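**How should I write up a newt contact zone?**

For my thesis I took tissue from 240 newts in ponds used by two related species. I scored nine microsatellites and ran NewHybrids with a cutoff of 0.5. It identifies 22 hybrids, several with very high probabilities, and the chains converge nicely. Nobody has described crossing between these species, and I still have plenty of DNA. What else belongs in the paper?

**Best answer:** Microsatellite alleles arise as repeats are gained and lost, so separate species often reach the same length independently. Across only nine loci, some pure newts will carry enough shared alleles to look mixed. NewHybrids can mislabel around a tenth of pure individuals, which could account for all 22. Neither convergence nor high probabilities rule this out. That rough rate has a narrow evidence base, so test your own panel.

1. Obtain pure references for both species, from close to the ponds and far away.
2. Use them to simulate parentals, F1s, F2s and backcrosses, and run these with your exact settings. The fraction of parentals called hybrid is f. If all your newts were pure, you would expect 240 × f calls. **Unless 22 exceeds that figure by more than its uncertainty, the count does not establish hybridization.** You can test whether a stricter cutoff helps in the same way.
3. Run Structure at K = 2 and compare animal by animal. Leave calls unique to NewHybrids unresolved, because Structure can overlook real hybrids.
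4. Repeat the analysis on subsets, and with references included and excluded. Distrust any newt whose label changes.
5. Use your spare DNA to type the candidates and references at thousands of SNPs. Recent hybrids should have mixed ancestry and lie between the species on the principal component that separates them. This is the strongest check.
6. To distinguish old exchange from current exchange, calculate D = (ABBA − BABA)/(ABBA + BABA), ordering the populations as distant A, pond A, pond B and outgroup. Test it with a block jackknife. Ongoing local gene flow predicts positive D, while equal sharing near and far suggests older exchange or none. Mismatched mitochondria alone would not show present crossing.

Meanwhile, write "putative hybrids" and make no claims about fertility or incomplete isolation. If the SNPs show no admixture in shared ponds, your paper supports strong isolation.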